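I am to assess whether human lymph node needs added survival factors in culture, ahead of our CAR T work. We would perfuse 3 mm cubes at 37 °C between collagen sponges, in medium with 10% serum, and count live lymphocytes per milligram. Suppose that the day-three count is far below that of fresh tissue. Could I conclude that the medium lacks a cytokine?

I would be inferring death from absence, in a compartment with open sides and fluid passing through. Anything unsecured in such a place can disappear without dying.

Lymphocytes do pass from sponge-mounted tissue into the medium, probably because their attachments are slight, and that mount also gives poorer viability. A low count would therefore say little about cytokines, and I could waste scarce nodes screening supplements. On limited evidence, those make no clear difference anyway.

I should fix the mounting first: four cubes in 300 µL of 0.5% agarose at 40 °C, allowed to set, then perfused without sponges. I will measure retention as tissue cells over tissue plus medium cells, and death separately with Annexin V/DAPI. The gel can stay for the later work, since small numbers of circulating CAR T cells still enter and deplete B cells within two days.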